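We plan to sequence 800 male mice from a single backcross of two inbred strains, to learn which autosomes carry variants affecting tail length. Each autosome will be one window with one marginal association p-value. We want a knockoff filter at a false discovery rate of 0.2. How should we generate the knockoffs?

Scoring units separately can cause trouble when a null unit soaks up signal from a correlated causal one, and its control soaks up less. That is probably why hidden Markov model knockoffs can exceed their target in dense human scans, even with 50 states and common variants, making sequential regression preferable there.

This requires correlation between windows, however. Yours are entire chromosomes, which assort independently in a backcross. All the linkage lies inside windows, so a null chromosome has no systematic signal to take from another.

The usual hidden Markov model suits your cross, whose chromosomes switch between two genotype states at crossovers. Fit it to each autosome, draw five knockoff sets with each whole chromosome treated as one group so that they aren't near copies of the originals, score real and knockoff chromosomes identically, and filter at 0.2.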